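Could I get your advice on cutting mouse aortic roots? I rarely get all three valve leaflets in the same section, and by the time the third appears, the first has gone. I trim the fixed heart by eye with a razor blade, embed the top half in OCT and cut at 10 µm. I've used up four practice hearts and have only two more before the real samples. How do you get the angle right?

Set the angle from the atria, because the root sits obliquely to the heart's long axis. Under a dissecting scope, cut parallel to a line joining the lower tips of both auricles, about 1 mm below them. Work OCT into the cavities, press the cut face flat against the bottom of the mold and hold it there as freezing starts. Mount the block so you section from that face, square to the blade.

Then make the final correction on the cryostat. Trim at 20 to 30 µm, checking unstained sections frequently, and drop to 10 µm when the outflow tract becomes round. Stop as soon as the first leaflet appears. That side is ahead, so tilt the holder to move it away from the blade and bring the missing leaflets closer. Adjust by 2 to 3 degrees, take two or three sections and look again. Always retract the block before tilting, or one thick slice can take out the root. A notch in one corner helps you match the slide to the block.

Aim for all three leaflets appearing within about 30 to 50 µm, and keep every section from the first leaflet onward. Use one practice heart to learn which way the holder moves the plane, and the other as a full rehearsal.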